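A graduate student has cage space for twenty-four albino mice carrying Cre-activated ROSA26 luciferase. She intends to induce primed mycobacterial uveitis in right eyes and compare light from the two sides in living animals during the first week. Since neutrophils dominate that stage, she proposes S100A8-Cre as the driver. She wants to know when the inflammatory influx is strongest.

**What would a quick reading of her images get wrong?**

It could suggest that little inflammation developed, or that only a few mice responded. S100A8-Cre gives unreliable live contrast in this model even when the eye is full of neutrophils.

**What should she do instead?**

She should use LysM-Cre, with untouched left eyes and primed shams receiving 1 µl of intravitreal PBS. At baseline and on days 2 and 7, she takes three or four three-minute exposures, beginning ten minutes after luciferin. Her score is right eye flux over head fur flux, minus the same ratio for the left. It is a relative myeloid measure, so the neutrophil share requires Ly6G cytometry.

**Is that change certain to work?**

It is known to work in this model, but clear contrast in every mouse is not guaranteed. The difference peaks around day 2 and is modest against variable background. The reason S100A8-Cre fails remains unsettled, but her decision does not depend on it. She should fill those cages with LysM-Cre reporters.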